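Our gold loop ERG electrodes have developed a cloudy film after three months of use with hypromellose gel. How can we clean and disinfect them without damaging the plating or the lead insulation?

The film is most likely dried hypromellose with some tear protein, and soaking should lift it. Suspend just the loops in cool or room temperature distilled water for 15 to 30 minutes, keeping the lead junctions and connectors dry. Avoid hot water, because hypromellose gels when heated. Follow with a drop of mild, neutral detergent on a wet cotton swab, then rinse well. If haze remains, use a neutral enzymatic instrument cleaner at the label dilution.

For animal use, disinfect the loops in 70% ethanol or isopropanol for about five minutes, rinse with sterile water and air dry. Keep the insulation out of the alcohol, which can harden or crack it, and wipe the leads with a damp cloth. For patients, alcohol alone is insufficient, so follow the manufacturer's validated method and your infection control policy.

Avoid abrasives and ultrasonic baths, which can lift thin plating, and don't use bleach or autoclave them unless the manufacturer allows it.

Afterwards, inspect the loops under magnification and compare their impedance and noise in saline with a good electrode. Replace any with flaking gold, green deposits, cracked insulation or readings that jump when you flex the lead. To stop the film returning, keep a pot of distilled water by the rig and rinse each loop as soon as it comes off the eye.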